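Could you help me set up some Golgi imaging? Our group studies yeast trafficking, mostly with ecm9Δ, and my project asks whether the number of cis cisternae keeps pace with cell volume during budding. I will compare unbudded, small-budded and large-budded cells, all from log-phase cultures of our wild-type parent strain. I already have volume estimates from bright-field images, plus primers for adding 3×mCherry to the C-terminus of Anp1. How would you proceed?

Anp1 puncta appear because retrograde transport keeps returning this mannosyltransferase subunit to early cisternae as they mature. Spot counts therefore track cisternae as long as recycling works. In a mutant such as ecm9Δ, despite normal growth, Anp1 is depleted from the Golgi and a tagged strain may be unobtainable. There you would choose a marker outside the impaired pathway, such as Yol107w-3×EGFP.

All your cells are wild type, with intact glycosylation and recycling, so use the primers you have.

1. Integrate the tag at ANP1, and verify the junctions and tag length by PCR.
2. Grow independent clones to mid-log phase in low-fluorescence medium.
3. Collect fast z-stacks through whole cells at fixed settings, each with a bright-field image.
4. Count puncta in three dimensions with one detection rule, recording mother and bud separately.
5. Plot count against volume, and compare puncta per unit volume across stages, treating cultures as replicates.

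A roughly constant density would mean that cisterna number keeps pace with growth.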